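A short tail of histidines lets a protein stick to nickel resin. On the enzyme ACE2, this handle goes missing while the protein is still in culture, probably through self-digestion. Blocking the enzyme's active site preserves it, whereas intervening at harvest cannot bring it back.

Platelets in a rotating tube of citrated blood disappear from the count for another reason: they gather into clumps. After some hours, a normal sample can read low, although the counter is working properly and nothing has left the tube.

The mechanisms differ, but each case gives an unstable starting form time to become something else.

**Worked case**

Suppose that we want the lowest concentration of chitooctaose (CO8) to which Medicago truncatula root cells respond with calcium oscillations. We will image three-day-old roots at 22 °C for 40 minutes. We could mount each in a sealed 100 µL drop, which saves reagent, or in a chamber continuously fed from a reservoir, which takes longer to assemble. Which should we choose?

The options differ in how long the same molecules remain beside active tissue. The longer that contact lasts, the more of the original is converted.

The drop is a closed vessel like the flask or tube, CO8 is the vanishing form, and root chitinases do the converting. They can destroy about half the applied CO8 in 10 minutes. A low dose may fade before the cells respond, so we would set the threshold too high.

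Flow should be better because it replenishes CO8, but enzymes retained in the tissue may still cut it near the cells. We therefore choose flow and also inhibit the cutting. Pretreat roots for 30 minutes with 1 mM acetazolamide, and put the same concentration in every CO8 reservoir. In Medicago, this inhibitor makes calcium responses quicker and more sensitive without causing oscillations itself. Run a solvent-matched series alongside, and report both thresholds, treating even the protected one as apparent.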